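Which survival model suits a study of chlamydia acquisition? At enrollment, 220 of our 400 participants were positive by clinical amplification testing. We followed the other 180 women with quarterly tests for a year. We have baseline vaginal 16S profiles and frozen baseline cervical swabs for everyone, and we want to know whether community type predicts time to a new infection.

**Best answer:** A discrete-time hazard model suits quarterly visits, but first verify that those 180 started uninfected. An infection missed at enrollment can appear as an acquisition at month three, making its effects on the microbiota look like risk factors.

Among negatives, the share already infected is p(1−Se)/[p(1−Se)+(1−p)Sp]. For prevalence p of 55%, clinical sensitivity Se of 95% and specificity Sp near 100%, that means about ten women.

Screen the baseline libraries for Chlamydia trachomatis with a database that includes it. Do not write off hits because the clinical test is more sensitive, since it sampled different material. Extract those women's frozen swabs and run targeted qPCR in replicate. Recode confirmed women as infected at baseline, remove them from the risk set, and fit the model with both old and new labels. Baseline positives without reads remain excluded.

Most hits will probably confirm unless they mirror blanks or nearby high-burden wells. Support for that is still modest, so run blanks and double-negative women to check background amplification. Sequencing will not catch every miss.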